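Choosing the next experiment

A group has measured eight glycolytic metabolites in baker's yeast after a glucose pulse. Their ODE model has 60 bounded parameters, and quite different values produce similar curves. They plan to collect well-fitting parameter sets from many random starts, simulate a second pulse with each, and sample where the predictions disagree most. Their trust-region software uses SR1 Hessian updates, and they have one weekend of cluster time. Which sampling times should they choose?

The choice depends on finding enough good fits, since a sparse collection can conceal disagreement. With integration so expensive, solving every trust-region subproblem exactly seems sensible. Yet it usually delivers fewer good fits per gradient evaluation than a two-dimensional solve. The likely cause is greater exposure to Hessian errors, including SR1's often unhelpful negative curvature.

Build the smaller problem from gradient g, approximation B and distances v to the bounds lying downhill. Put D = diag(√v), ĝ = Dg and H = DBD + diag(|g|). Let Q be an orthonormal basis for ĝ and the Newton direction −H⁺ĝ, where H⁺ is the pseudoinverse. When H is indefinite, replace the Newton direction with the eigenvector of the most negative eigenvalue. Minimize ĝᵀQq + ½qᵀQᵀHQq within the trust radius and move by DQq, reflecting or truncating at bounds.

This advantage is not universal, so first give both solvers the same starting points. Compare how many runs finish within two negative log-likelihood units of the overall best, both outright and per gradient evaluation. Use the plane for the weekend unless it clearly loses, then sample where the qualifying fits diverge most.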